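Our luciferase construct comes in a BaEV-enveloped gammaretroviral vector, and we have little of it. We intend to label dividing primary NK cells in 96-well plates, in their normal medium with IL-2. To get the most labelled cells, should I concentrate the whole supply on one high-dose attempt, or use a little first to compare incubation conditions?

A single large dose assumes that particle number is the bottleneck. When entry depends on binding a receptor, the fluid can also limit success, perhaps by allowing only brief contact, and extra particles then accomplish little.

Your vector would be working in almost water-thin medium, so I suspect you would exhaust it for a poor return. With lentivectors bearing the same envelope, whose receptors NK cells have in abundance, 3 centipoise gives about five- to eightfold more transduction without noticeable toxicity. Support for gammaretroviral vectors is still preliminary.

Run the small comparison first. Set plain medium against methylcellulose at 2, 3 and 5 centipoise, measured at 37°C, looking for an intermediate peak. Use one donor-matched, low vector dose throughout, and leave out enhancers, which add nothing on top of thickening with lentivectors. Wash after 24 hours, read viability and luminescence around day nine, and commit the remaining stock to the best condition.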